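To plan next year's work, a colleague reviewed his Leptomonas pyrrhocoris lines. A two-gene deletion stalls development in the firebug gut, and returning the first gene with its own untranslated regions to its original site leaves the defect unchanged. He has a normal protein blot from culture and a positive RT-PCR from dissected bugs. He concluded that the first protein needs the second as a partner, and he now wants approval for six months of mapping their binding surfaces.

The project assumes that the first protein was present in the bugs, which neither check establishes. A construct can work in culture yet yield only RNA in an insect. He should first immunostain gut-derived cells beside wild type and a rescuing intact-locus line, matching stages by morphology and taking background from the deletion. Normal staining would support a need for something else in the locus, though it would not prove binding. Absent staining leaves sufficiency open, and if cells stall before the expressing stage, it could be either cause or consequence. Defer the mapping until then.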